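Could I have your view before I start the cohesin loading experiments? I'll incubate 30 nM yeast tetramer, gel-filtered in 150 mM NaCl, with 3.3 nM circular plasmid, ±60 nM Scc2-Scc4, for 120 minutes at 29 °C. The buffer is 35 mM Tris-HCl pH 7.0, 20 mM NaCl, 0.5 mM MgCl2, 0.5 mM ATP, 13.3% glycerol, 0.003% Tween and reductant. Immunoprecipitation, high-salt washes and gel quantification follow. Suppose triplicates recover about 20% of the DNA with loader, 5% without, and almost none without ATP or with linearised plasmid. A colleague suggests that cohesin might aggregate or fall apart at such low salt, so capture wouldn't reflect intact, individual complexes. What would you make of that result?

On its face, that is ATP-dependent topological loading, stimulated about fourfold by Scc2-Scc4. Could low salt fake it? Aggregates might trap DNA, but they should also catch linear plasmid and work without ATP, and you recover almost nothing in either case. Separated subunits would have no closed ring to hold circles through high-salt washes. Besides, 30 nM is dilute, and glycerol and Tween discourage aggregation. Some protein could be inactive, but that would just lower the yield. The assay doesn't count cohesins per plasmid, though your conclusion doesn't need that number. I'd keep the buffer and read the result as functional cohesin rings entrapping DNA, helped by the loader.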